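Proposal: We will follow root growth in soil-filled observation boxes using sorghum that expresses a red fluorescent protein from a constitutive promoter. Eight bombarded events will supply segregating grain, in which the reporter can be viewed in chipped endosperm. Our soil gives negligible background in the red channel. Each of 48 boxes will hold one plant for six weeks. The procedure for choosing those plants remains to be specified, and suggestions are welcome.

Review: Readers will ask about soil fluorescence, but the negligible red background answers them.

The open step matters more, as it invites selection on a tissue that never becomes part of the plant. A reporter's activity there shows that the insert is present, without establishing that it works elsewhere. If endosperm chips are used to vouch for roots, some boxes may hold plants invisible to the camera, which could be misread as poor rooting.

Bombarded wheat gives reason to suspect this. Even under a constitutive promoter, its expressing seedlings number only about nine tenths of its positive endosperms, falling to zero in some events, and a good 3:1 endosperm fit is no assurance of agreement. The proposed causes, insert silencing and tissue dosage, are unconfirmed, and the figures may not carry over to sorghum.

I recommend adding a qualifying stage for all eight events. Halve about forty grains from each, including dark ones, score the endosperm, and germinate the matching embryo halves. Report for each event how many positive endosperms yield fluorescent roots, and use chips as a preliminary screen only where that proportion is high. Spread the boxes over several qualifying events, since sowing more of a silent one achieves nothing. Finally, germinate all candidates on paper, and transplant only those whose own roots fluoresce.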